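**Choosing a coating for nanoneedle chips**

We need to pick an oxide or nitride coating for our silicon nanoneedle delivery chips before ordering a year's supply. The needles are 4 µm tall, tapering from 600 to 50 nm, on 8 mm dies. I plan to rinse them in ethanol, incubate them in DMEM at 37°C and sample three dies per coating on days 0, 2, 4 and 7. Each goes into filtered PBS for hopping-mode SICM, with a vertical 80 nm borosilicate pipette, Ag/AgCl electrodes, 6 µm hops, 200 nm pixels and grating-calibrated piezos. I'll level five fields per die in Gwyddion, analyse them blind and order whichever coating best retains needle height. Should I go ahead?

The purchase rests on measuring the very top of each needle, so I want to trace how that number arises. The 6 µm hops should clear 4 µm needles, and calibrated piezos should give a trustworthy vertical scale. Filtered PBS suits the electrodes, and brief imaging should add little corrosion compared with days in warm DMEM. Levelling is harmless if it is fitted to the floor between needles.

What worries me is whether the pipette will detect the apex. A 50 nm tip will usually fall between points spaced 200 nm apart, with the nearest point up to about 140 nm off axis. Most approaches therefore pass beside the apex, and even a centred one meets a tip narrower than the 80 nm opening. Would the flank stop the pipette instead? The radius changes by only 275 nm over 4 µm, so the wall is about four degrees from vertical. SICM records a height only when current falls to the setpoint, and a surface almost parallel to the pipette barely obstructs its opening. The descent could continue to the floor, losing the needle's entire height. Finer pixels would not make that wall easier to sense.

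Intact arrays could thus scan nearly flat, as though they had dissolved, while blunted or bent needles might show up better. I cannot predict the exact angle at which detection fails, but this could reverse the ranking.

I would not go ahead with vertical SICM. I would keep the incubation schedule, rinse and dry the dies, including day 0, and choose the coating from heights measured by SEM at a known tilt.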